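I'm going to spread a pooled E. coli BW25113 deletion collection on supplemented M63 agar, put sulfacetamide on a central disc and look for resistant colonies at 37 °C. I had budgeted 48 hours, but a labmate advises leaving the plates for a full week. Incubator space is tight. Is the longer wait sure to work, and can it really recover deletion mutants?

**Best answer:** Yes, a week recovers resistant mutants in this setup, deletions among them. Sulfacetamide with laboratory E. coli on supplemented M63 is exactly where the practical experience comes from. Resistant colonies are slow to show inside the zone, so stopping at 48 hours can miss them, and a blank zone at that point tells you nothing definite about your collection.

That doesn't guarantee that your particular pool holds a resistant deletion. Also, the advice isn't based on a side-by-side test of early and late scoring, so I can't say how many more hits you will get or whether five days would be enough.

Bag the plates or use a humid box, and keep them at 37 °C for seven days. Make room for parent-only plates with the same lawn density and disc placement, and keep those equally long to show background growth. Pick candidates on day seven and give their retests in the disc assay a week as well. Your labmate is right, so reserve the shelf.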